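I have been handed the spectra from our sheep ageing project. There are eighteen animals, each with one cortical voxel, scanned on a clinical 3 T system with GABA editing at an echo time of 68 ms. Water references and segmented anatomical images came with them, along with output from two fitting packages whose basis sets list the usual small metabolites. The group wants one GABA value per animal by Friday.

First I need to see what each fitted GABA curve covers, so I will overlay it on the mean spectrum with the baseline and residual. I will distrust a curve that spreads across 3.2 ppm, or a baseline that climbs under 3.0 ppm.

I cannot simply take the tidier fit. In humans, roughly half this peak is macromolecular, and neither basis allows for that. A package free to widen GABA can swallow that signal plus a separate feature at 3.2 ppm, leaving almost no residual while blurring differences between animals. A constrained fit with obvious leftovers could serve me better.

If I can refit, I will add a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, hold the baseline stiff, and report its sum with GABA as GABA+. Then I must replot, since the new component can spread too.

Water-referenced values without tissue correction should rise with grey matter fraction, but eighteen animals are too few to rank packages that way. This reasoning comes from human brain, so my overlays must show whether it applies to sheep.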